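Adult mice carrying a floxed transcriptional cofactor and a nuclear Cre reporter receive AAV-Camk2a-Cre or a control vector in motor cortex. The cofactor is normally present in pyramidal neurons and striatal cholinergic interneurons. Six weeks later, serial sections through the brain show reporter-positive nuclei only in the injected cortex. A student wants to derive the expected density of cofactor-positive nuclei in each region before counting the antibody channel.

The usual approach subtracts only the intended target cells, and its flaw is that Cre may also have acted elsewhere. That matters with the inherited BAC Camk2a-iCre transgene, which recombines in about four fifths of striatal cholinergic interneurons. Here Cre was injected locally and the reporter places recombination entirely in cortex, so the usual calculation is appropriate.

Let D be a region's control density of positive nuclei, and let p be the fraction of those cells that lose both alleles. Provided that the cells survive and existing protein clears, D × p nuclei stop staining. The remaining density is D × (1 − p), giving a ratio to controls of 1 − p.

In injected cortex, approximate p by the reporter-positive fraction of the normally expressing population. If that were 0.7, about 30% of positive nuclei should remain, although the two loci may recombine somewhat differently. In striatum, p is zero and the expected ratio is 1. The student can now count matched sections and compare the groups mouse by mouse.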